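Providing food does not guarantee that there is enough. Isolated mouse muscle, stretched in buffer containing glucose and amino acids, switches on growth signals without detectably making more protein. In complete medium it does both, possibly because of extra nutrients. A limitation of the bath can thus be mistaken for a property of the tissue.

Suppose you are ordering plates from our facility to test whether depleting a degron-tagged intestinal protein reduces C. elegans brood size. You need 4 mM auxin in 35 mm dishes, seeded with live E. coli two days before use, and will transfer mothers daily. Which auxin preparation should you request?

Your medium, like the muscle's bath, determines nutrition, and output falls when nutrition is inadequate. Here offspring replace new protein as the output, and a sparse lawn could make your target seem necessary for fertility. Because only treated worms may go short, aim for equal feeding.

Do not expect to fix a poor lawn on natural auxin (IAA) by ordering naphthaleneacetic acid (NAA) in ethanol. At 4 mM, both support less growth than the potassium salt K-NAA in water, a qualitative and unexplained difference. Specify form and solvent as experimental variables.

Request both K-NAA and IAA for a brood-size pilot, since phenotypes can differ and neither reliably wins. Include untagged worms, plain plates and solvent controls: 1.52% ethanol for a 250 mM stock in 95% ethanol. Inspect lawns first, and give equal amounts of concentrated bacteria if they differ.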